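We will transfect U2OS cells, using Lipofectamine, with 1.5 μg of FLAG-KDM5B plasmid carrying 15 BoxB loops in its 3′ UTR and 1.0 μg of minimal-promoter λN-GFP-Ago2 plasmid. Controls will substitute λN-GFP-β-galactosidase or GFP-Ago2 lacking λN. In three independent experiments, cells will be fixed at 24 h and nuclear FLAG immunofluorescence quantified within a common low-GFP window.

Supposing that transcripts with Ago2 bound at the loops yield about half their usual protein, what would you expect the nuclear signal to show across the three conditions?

The λN peptide binds BoxB hairpins, so λN-GFP-Ago2 will be recruited to the reporter's 3′ UTR. The β-galactosidase fusion occupies the same loops without recruiting silencing machinery, while GFP-Ago2 lacking λN has no specific way to bind them. Because KDM5B is nuclear and only the plasmid-encoded protein carries FLAG, nuclear staining is a reasonable measure of accumulated reporter output. The plasmids enter together, so tethering should operate through most of the period in which that protein is made.

One question is whether extra Ago2 could lower protein production without being tethered, for example by disturbing the cell's microRNA machinery. To obscure the result, it would have to suppress the reporter substantially by itself. That is unlikely with a minimal promoter and analysis restricted to low-GFP cells, since Ago2 represses transcripts to which it is recruited and is not a general translation inhibitor. Moreover, the common GFP window means that the untethered Ago2 control contains about as much fusion protein as the test cells. Any general effect would be shared by those two conditions, preserving the difference due to tethering, and would show up as a gap between the two controls. It does not change the prediction.

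Individual cells will vary widely with plasmid uptake, so the distributions will overlap, and the comparison is best made using background-subtracted averages from each of the three experiments. With 15 high-affinity sites per transcript, even partial occupancy should put Ago2 on most reporter mRNAs.

Expect similar nuclear FLAG signals with λN-GFP-β-galactosidase and untethered GFP-Ago2, and roughly half that signal with λN-GFP-Ago2.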